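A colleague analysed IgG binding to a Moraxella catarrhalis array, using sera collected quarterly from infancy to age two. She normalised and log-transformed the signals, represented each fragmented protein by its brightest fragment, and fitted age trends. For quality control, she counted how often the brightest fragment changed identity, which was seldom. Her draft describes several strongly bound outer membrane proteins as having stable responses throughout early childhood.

The analysis supports stability only for the brightest fragment of each protein. If that fragment was at a plateau or saturated from the first visit, the others could have risen considerably beneath it. Counting changes of identity detects nothing until one of them overtakes it.

The missing check is whether fragments travel together. She should compute pairwise Pearson correlations over visits within each child, then average across pairs and children for each protein. Real antigens should generally beat unreactive proteins on this measure. Those that do not deserve particular attention when she plots fragments by age and examines the raw intensities.

If the plots show a flat leader above changing fragments, she should refit using the mean log signal of the full, fixed set of fragments. The leader belongs in that mean, because brightness alone is no evidence of an artefact. If they show one unsaturated responder among silent fragments, her maximum can stand, as averaging would dilute it.

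How widely this masking occurs is uncertain. She should compare maximum, mean and fragment trends before rewriting the conclusion.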